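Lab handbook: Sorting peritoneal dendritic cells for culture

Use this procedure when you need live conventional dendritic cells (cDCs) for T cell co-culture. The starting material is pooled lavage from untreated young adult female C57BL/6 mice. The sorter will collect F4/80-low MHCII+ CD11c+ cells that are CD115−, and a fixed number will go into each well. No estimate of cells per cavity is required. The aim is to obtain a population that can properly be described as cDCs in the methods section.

Surface staining is enough for this sort. Identity becomes a problem when F4/80-low MHCII+ cells express CD115 as well as CD11c, because that subset combines monocyte-derived macrophages with probable cDCs and needs intracellular RELMα for counting. This procedure collects only CD115− cells.

1. Keep the lavage cold and stain it with a viability dye and surface antibodies. Do not fix it or add RELMα, since the cells must remain alive.
2. Exclude dead cells, doublets, T cells, B cells, neutrophils and eosinophils. This matters especially for B cells, which are abundant in lavage and express MHCII.
3. Select F4/80-low MHCII+ events, which leaves the large resident macrophage population behind.
4. Collect the CD115− CD11c+ cells. They depend on Flt3L and are replenished without CCR2, so calling them cDCs is correct.
5. Let the double positives go to waste. Any cDCs lost with them affect only yield, and you are not reporting a total.
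6. Rerun a small aliquot to confirm sort purity, then plate the cells and record them as cDCs.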